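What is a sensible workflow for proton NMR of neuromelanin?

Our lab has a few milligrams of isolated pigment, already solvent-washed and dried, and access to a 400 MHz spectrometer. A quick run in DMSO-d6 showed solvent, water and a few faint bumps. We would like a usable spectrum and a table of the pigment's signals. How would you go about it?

Most people would extract once and assign whatever the blank lacks. However, only about 5% dissolves, so traces carried by the solid inflate the apparent aromatic and protein signals. No blank reveals them. Steps 3 and 4 matter most.

1. Stir 1 mg very slowly in 0.7 mL of DMSO-d6 for 48 hours. Skip sonication, which is unnecessary and has untested effects. Centrifuge and save the pellet.
2. Measure the clear supernatant using WATERGATE, about 8,000 scans and 1.5 Hz line broadening. Adjust the scans to the signal-to-noise ratio at 5.1 ppm.
3. Extract that same pellet two or three more times with fresh solvent, acquiring identically. Dolichol should remain at 1.6, 2.0 and 5.1 ppm. Expect to lose the 7.2 ppm peak, so do not call it melanin. Probable protein peaks at 3.7, 4.6 and 5.5 ppm also leave.
4. Run water-suppressed DOSY, initially with 200 ms diffusion time, 2 ms gradients and 32 strengths. Question anything outpacing the 5.1 ppm signal. Contaminants can appear at 6.5, 8.2 and 8.5 ppm.
5. Confirm by COSY and HSQC that 5.1 ppm correlates with protons at 2.0 ppm and carbon near 125 ppm. Signals at 0.85 and 1.2 ppm belong to other, saturated chains.
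6. Convert each diffusion coefficient D to a radius, r = kT/(6πηD), and molar mass, M = (4/3)πr³ρN. Use Boltzmann's constant k, absolute temperature T, viscosity η (0.0022 Pa·s at 25 °C), density ρ (assume 1,000 kg/m³) and Avogadro's number N. Expect roughly 1.4–52 kDa, assuming spheres.

Your table will mainly describe lipids and cannot give melanin content. Persistence only suggests covalent attachment, and free dolichol diffuses like the smallest components.

With spare material, examine the solid by high-resolution magic-angle spinning. It appears similarly connected, with more dolichol and less saturated lipid. That comparison and the solubility estimate rest on one brain region, so check yours, particularly corpus callosum, where dolichol may not dominate.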